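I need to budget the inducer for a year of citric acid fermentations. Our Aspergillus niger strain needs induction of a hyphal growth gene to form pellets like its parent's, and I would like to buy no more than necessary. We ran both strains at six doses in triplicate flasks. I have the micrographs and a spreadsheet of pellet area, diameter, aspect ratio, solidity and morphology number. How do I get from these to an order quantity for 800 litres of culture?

The quantity in grams is 0.8 times the dose in mg/L, so everything depends on identifying the lowest adequate dose. Taking the point where morphology number levels off could leave you buying too little.

To see why, follow a pellet through induction. At first, its uniformly short hyphae make a tidy border. With more inducer, normal hyphae may return in tufts. The pellet enlarges and its aspect ratio (AR) drops, but the tufts also reduce solidity (S), its area divided by its convex hull area.

The spreadsheet calculates MN = 2√A × S / (√π × D × AR), with A for area and D for maximum diameter. For a nearly elliptical pellet, 2√A/(√π × D) is about √(S/AR), giving MN ≈ (S/AR)^1.5. If S and AR each shrink by a tenth, the score stays put. A plateau can thus appear while extra inducer is still improving the pellets.

Work out the order as follows.

1. Graph diameter, area, AR, S and MN individually by dose, showing each flask and the parent.
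2. Separate debris, loose mycelium and pellets with area thresholds checked on the micrographs. Leave out mats, then compute pellet area as a percentage of all fungal area.
3. Subtract the parent's value at the same dose from each measurement. Compare successive doses, using flasks as replicates for the intervals.
4. Before counting lower solidity against a dose, look at the pellet borders. Distinguish healthy tufts from breakage and tracing errors. Evidence for the tuft explanation is slim, so confirm it in your strain.
5. Order the doses by their gaps in diameter, AR and pelleted percentage, admitting solidity only if it visibly reflects recovery. Note ties, disagreements and lasting defects.
6. Check that order against hyphal length and length per branch in young growth on agar.

Take the lowest dose whose gaps your process can tolerate, multiply by 0.8, and add your usual handling allowance.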